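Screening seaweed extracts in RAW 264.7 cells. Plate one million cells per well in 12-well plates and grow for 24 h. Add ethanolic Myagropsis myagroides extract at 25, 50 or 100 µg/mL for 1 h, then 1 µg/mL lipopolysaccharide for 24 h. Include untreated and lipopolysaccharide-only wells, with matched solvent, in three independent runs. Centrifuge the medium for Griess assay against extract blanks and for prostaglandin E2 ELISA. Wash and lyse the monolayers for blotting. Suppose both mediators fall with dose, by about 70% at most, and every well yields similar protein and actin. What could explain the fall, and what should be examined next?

Fewer surviving cells would release less of both mediators, but dead macrophages largely detach and wash away, so killing on the scale needed for a 70% fall would reduce recovered protein and actin. Both are steady. Matched solvent accounts for the ethanol, extract blanks correct for colour in the Griess assay, and the ELISA shows the same trend by different chemistry. The likely explanation is that the extract suppresses the inflammatory response to lipopolysaccharide, lowering nitric oxide and prostaglandin E2 output per cell. Next, blot the lysates for inducible nitric oxide synthase and cyclooxygenase-2. If these fall, examine their transcripts, then NF-κB and MAP kinase activation shortly after stimulation.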